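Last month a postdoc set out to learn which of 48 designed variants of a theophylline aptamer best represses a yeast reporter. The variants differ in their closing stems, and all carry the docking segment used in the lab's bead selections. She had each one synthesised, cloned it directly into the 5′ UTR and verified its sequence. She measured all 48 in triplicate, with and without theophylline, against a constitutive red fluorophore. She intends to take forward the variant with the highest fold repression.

Her plan is sound. Strong regulators can go missing when candidates reach the reporter through Capture-SELEX, because each RNA must first anneal to a capture oligonucleotide. Those that wrap the docking segment into their own structure are then lost before anyone measures them. In that setting, a search for maximum regulation can justify a parallel column selection and a deep screen of its late pools.

Here, every variant went straight from synthesis into the reporter, and every one was measured. The docking segment is present, but nothing ever depended on its being accessible. A variant that buries it had the same chance of being tested as any other, so a column would have nothing to recover.

She should proceed as usual. For each culture, she should divide reporter signal by red signal, then divide the untreated value by the theophylline value. She can rank the variants on that ratio, check that the leader expresses well enough without ligand, and confirm it by retransformation and a dose-response curve.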